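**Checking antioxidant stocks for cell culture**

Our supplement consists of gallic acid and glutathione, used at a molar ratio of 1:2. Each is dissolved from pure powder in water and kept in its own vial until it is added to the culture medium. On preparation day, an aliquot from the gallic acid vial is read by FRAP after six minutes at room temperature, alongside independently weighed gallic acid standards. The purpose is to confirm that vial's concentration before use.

1. Consider what enters the cuvette. When a small thiol accompanies a phenol at twofold excess, FRAP can read roughly double, which calls for mercury(II) masking to measure the phenol or CUPRAC to measure the total. That bias requires both compounds in the same reaction. Here the glutathione is still in its own vial, so ordinary FRAP is appropriate and no masking is needed.

2. Dilute the aliquot into the range of the standards, because the calibration is only established within that range.

3. Run the blank, standards and sample in triplicate with one batch of fresh reagent. Keep the timing and temperature identical, because the color can continue to develop.

4. Subtract the reagent blank, convert the absorbance using the standard curve and multiply by the dilution factor. No further correction applies, since the sample and standards contain the same single reductant.

5. Record the result as the gallic acid stock concentration, with the date. Label it that way because it describes this vial only, and does not give the capacity of the supplemented medium.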